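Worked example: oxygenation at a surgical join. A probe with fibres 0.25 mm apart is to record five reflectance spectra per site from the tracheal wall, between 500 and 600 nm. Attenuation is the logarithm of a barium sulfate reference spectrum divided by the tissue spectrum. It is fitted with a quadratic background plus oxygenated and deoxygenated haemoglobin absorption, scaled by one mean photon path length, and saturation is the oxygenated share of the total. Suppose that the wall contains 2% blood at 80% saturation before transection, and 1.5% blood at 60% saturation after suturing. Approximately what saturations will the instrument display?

Between 500 and 600 nm, oxygenated haemoglobin has two peaks, near 542 and 577 nm, while deoxygenated haemoglobin has one near 555 nm. The quadratic absorbs the smooth contribution of scattering and probe coupling, leaving the fit to find the mixture of these two shapes.

Could the fall in blood content be mistaken for a change in saturation? Each fitted amplitude is a concentration multiplied by the path length. Total haemoglobin and path length are common to both, so they cancel in the ratio. Taking the path as unchanged, the oxygenated and deoxygenated amplitudes are proportional to 1.6 and 0.4 before transection, and to 0.9 and 0.6 after suturing.

To upset this, blood content would have to change the shape of the spectrum substantially, by shortening the path at the absorption peaks. Here, peak absorption is roughly 0.6 per mm before and 0.45 per mm after, and the closely spaced fibres keep paths to roughly a millimetre or less. The peaks will be somewhat flattened, but similarly in both states, and the double and single peaks remain distinct. A bias of a few percentage points is plausible, which is small beside a 20-point fall. Both states also give ample signal for averaging five spectra.

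The ratios are 1.6/2.0 and 0.9/1.5, so the instrument will display approximately 80% before transection and 60% after suturing.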